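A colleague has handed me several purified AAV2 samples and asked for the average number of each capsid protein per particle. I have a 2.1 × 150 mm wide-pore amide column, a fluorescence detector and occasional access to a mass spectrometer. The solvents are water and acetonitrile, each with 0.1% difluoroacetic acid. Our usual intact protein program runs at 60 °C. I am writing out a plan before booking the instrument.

The answer will depend mostly on how cleanly I separate VP1 from VP2, so I will start at 25 °C. This is HILIC, where heat weakens retention. With our usual program, VP1 could spill into VP2's integration window, leaving their ratio about half as large and perhaps putting VP2 ahead. I could see three peaks, get matching replicates and never notice.

First, I will load at 85% acetonitrile and try a gradient from 64.5% to 58.5% over 21 minutes at 0.1 mL/min. I must leave time for the stronger retention of a cool column.

Second, I will assign the peaks as VP3, then VP1, then VP2. Any minor peak just after VP3 and before VP1 gets its own integral, because it is likely a modified form of VP3.

Third, I will put one sample through at 25, 45 and 60 °C. The case for 25 °C rests on little data and says nothing about colder settings, so I want to see it hold here. VP1/VP2 resolution will decide, with total area and following blanks as checks on recovery and carryover. Area moving between the pair without changing their sum will tell me they overlap.

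Fourth, I will compute copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), using each protein's area A and tryptophan count W. This approximate correction takes about a fifth off VP1:VP2, but it cannot return signal assigned to the wrong protein.

Fifth, I will identify the proteoforms by deconvoluted intact MS, sum their extracted ion areas for each protein and normalize to 60. Mass separates what the column leaves mixed. MS ratios can also shift with temperature, though, so I will call neither result absolute.

Finally, if the pair stays merged and I cannot get MS time, my colleague gets one combined VP1 plus VP2 figure. I will not pass along a VP2 excess from a hot run without repeating it cool.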